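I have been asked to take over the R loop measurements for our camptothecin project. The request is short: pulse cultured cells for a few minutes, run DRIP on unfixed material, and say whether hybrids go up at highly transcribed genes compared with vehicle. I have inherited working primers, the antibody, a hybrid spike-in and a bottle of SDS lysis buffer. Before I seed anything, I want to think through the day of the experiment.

My instinct is to lyse the second the pulse ends, since the response is brief. But what state is the DNA in then? Top1 is trapped partway through its reaction, with a strand cut, right beside the hybrids I care about. If I denature it, that strand never closes. A nick lets the DNA swivel, so the hybrid could plausibly unwind during extraction. I might miss short-lived gains altogether and understate the lasting ones.

Would my controls tell me? Vehicle cells have hardly any trapped enzyme, the spike-in arrives after the loss, and RNase H only shows that what remains is hybrid. None of them would.

So I need the cells to close those cuts while they are still alive. I'll aspirate the drug, rinse with warm PBS, and give them 15 minutes in fresh drug-free medium at 37°C. Only then will I aspirate, add SDS/proteinase K at room temperature, and scrape. Every dish gets the same clock, and I'll report the wait beside the pulse length. The spike-in goes in before the IP. My result is locus percent input over spike-in percent input, for treated divided by vehicle.

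I shouldn't treat 15 minutes as optimized, since the evidence is narrow and the role of nicks is unproven. I'll include instantly lysed dishes to see whether waiting really increases the gain. I'll also follow the complexes in spare dishes by lysing in 1% SDS without proteinase K, sonicating, and precipitating on ice with 0.1 volume of 2.5 M KCl. After washing and deproteinizing the pellet, I can quantify the same loci. If they are still enriched, I'll try other waits and keep the shortest that approaches baseline, because hybrids may decay meanwhile.

Could the gain arise during the wait itself? R-ChIP with inactive RNase H1, crosslinked right as the pulse ends, will address that. Those dishes skip recovery, as do any meant to show peak cleavage complexes.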